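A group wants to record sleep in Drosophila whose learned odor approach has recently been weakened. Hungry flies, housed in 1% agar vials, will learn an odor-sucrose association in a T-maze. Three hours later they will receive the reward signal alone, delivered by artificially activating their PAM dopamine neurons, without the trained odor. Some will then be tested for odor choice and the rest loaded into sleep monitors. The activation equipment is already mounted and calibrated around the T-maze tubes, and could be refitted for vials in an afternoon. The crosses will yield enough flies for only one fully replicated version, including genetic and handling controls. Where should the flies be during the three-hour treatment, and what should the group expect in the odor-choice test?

The flies learn in T-maze tubes, wait in agar vials, and receive PAM activation three hours after training. The group needs weakened approach as a starting point for sleep recording, and it has one full attempt. The location should therefore be whichever gives that weakening the best chance.

Reward signaling without the odor makes the odor a poorer predictor of reward. At the synapses, dopamine arriving while the odor's Kenyon cells are quiet can plausibly oppose the change made during learning. Both considerations point toward less approach. Strengthening seems less likely, because there is no second pairing.

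If the effect is purely synaptic, either container should work. If it depends on the flies recognizing the situation in which they learned, the T-maze is better, since reward in a home vial could be treated as an unrelated event. Refitting takes only an afternoon, but it would introduce that risk and replace a calibrated stimulus with a new one.

Vials would save a transfer, but the handling controls already account for that disturbance. Returning to the maze might itself alter memory, but genetic controls given the same return would reveal this. Activation supplies no calories, so ordinary satiety is an unlikely explanation for reduced approach, although a temporary motivational change remains possible. Residual odor is the more practical danger, because it could turn the treatment into another training trial.

I would keep the flies in their agar vials during the wait, then return them to the T-maze tubes for activation at three hours, leaving the equipment where it is. My one precaution would be to use clean tubes and clean airflow, free of odor and sucrose. The group should expect activated flies to approach the trained odor less than the genetic and handling controls do, probably with some preference remaining and without a switch to avoidance. That result would show weakened expression of the memory without establishing erasure. I am fairly confident about the location, moderately confident about the direction, and unsure how large the reduction will be.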